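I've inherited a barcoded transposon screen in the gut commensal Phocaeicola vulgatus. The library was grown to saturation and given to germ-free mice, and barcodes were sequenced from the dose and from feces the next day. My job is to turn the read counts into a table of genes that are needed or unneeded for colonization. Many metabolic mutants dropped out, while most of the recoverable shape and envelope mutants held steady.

Ordinarily I would label every undepleted gene unneeded, but that assumes a saturated culture exposes each mutant's weakness. Some shape mutants look normal once they stop growing. They might get through the upper gut in that state and divide only somewhere sheltered, making a severe defect appear negligible. Counting barcodes instead of colonies does nothing to prevent this.

So I need the library dosed both ways, exponential and stationary, with matching viable counts and handling. Each dose needs its own sequenced input, because regrowth shifts the pool. For every gene and mouse, I'll calculate (mutant reads/neutral reference reads in feces) divided by the same ratio in that mouse's dose. Then I'll compare the logs between arms. Passing both pools through broth will flag general growth costs.

The support for this concern is thin, and the sheltering explanation is unproven. I can check individual candidates by imaging them and measuring bile survival in each phase. Until then, my table will describe the steady envelope genes as "no defect detected from a stationary inoculum; exponential inoculum untested."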